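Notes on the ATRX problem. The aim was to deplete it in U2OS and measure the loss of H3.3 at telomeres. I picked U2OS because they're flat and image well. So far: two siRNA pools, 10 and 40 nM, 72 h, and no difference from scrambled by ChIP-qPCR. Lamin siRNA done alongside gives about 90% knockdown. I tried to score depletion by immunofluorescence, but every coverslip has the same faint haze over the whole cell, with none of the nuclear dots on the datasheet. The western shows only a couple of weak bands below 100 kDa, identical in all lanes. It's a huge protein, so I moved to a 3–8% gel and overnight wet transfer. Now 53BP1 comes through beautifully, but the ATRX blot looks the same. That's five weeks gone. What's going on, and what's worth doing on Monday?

The problem is the choice of line, because U2OS are ATRX-null. They maintain their telomeres by ALT and carry a large deletion in the gene, so there was nothing to deplete. That explains the unchanged ChIP, the haze without nuclear dots, and the weak small bands, which are almost certainly nonspecific. Lamin and 53BP1 show that your transfection and transfer work.

On Monday, run HeLa lysate beside U2OS on the same 3–8% gel, expecting a band near 280 kDa in HeLa only, and stain both lines. If HeLa is blank too, you need another antibody. There's no point doing more ATRX siRNA in U2OS.

For the original question, move to HeLa or HT1080, which have ATRX and use telomerase. Cancer lines can lack even widely expressed chromatin proteins, so look up each target in the line's RNA-seq and confirm it in your own stock before starting. Test both pools at 10 to 20 nM for 72 hours and confirm depletion by western before any ChIP. H3.3 already in chromatin may linger, so include a second transfection and a day six harvest, normalise to input and total H3, and use DAXX siRNA as a comparison. If the signal is marginal, mouse ES cells are the best established system for ATRX-dependent telomeric H3.3.

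If you want to keep U2OS for imaging, you can reverse the experiment by re-expressing ATRX inducibly and looking for a gain in telomeric H3.3. Either way, they're now your negative control for the antibody.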